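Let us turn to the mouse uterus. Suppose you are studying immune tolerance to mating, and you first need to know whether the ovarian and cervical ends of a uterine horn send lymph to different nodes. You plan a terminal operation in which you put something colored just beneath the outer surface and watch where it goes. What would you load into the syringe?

Try AMI black Chinese calligraphy ink first. In mouse intestine, it stays local and blackens one or two draining nodes within seconds. Evans blue and Chicago blue spread too far to separate sites, and Pelikan India ink doesn't visibly drain. This comes from comparing single products by eye in gut, so the uterus needs a pilot. Inject 10 µl subserosally in one mouse and look at 1 minute. You are looking for a tight spot with a darkened node downstream. Once you have that, map each end of the horn in separate animals.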